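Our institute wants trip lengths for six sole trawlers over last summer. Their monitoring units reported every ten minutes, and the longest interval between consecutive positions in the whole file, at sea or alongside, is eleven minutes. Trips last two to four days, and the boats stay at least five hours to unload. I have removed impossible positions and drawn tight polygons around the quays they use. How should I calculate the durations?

The usual first choice is to cut each track where it leaves and enters a port polygon, and here that is right. That rule fails when units go silent around a port call, merging trips or hiding their ends, so that calls must be inferred from distance, speed and gap length. Your longest interval is eleven minutes, so every five-hour stay contains many records.

Start each trip at its first position outside the polygon, end it at the next position inside, and subtract the times. Discard brief boundary flickers of about four records or fewer.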